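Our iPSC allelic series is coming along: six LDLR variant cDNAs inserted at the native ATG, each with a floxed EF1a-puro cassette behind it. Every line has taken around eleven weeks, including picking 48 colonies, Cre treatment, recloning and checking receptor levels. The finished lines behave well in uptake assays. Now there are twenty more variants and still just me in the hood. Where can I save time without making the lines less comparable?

I'd make the new variants by editing a finished, Cre-excised wild-type cDNA line, making that first if you lack one. Every line then shares the same insertion and loxP scar as your existing six, and you skip selection, Cre and the second cloning, probably bringing each down to five or six weeks.

This works best with a single cDNA copy and no functional second allele. Choose guides that distinguish the cDNA from the remaining genomic exons, for example across exon junctions, and use RNP with a roughly 100 to 120 nt ssODN, cutting within 10 bp of the change. Base or prime editing is better where no guide cuts close enough. Sequence each pool first and pick accordingly: at 20% correct editing, 24 colonies is plenty.

Run staggered batches of four to six in 96-well plates, freezing a replica while you genotype. Keep two or three clones per variant, and retain the karyotype and receptor checks, since receptor level is part of the phenotype. Remake one existing variant as a bridge, and include it and wild type in every uptake assay.

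If the series will grow well beyond twenty, a Bxb1 landing pad at the ATG repays its setup time, though you'd need to remake the controls. Whichever route you take, bank a large, early-passage parental stock first.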